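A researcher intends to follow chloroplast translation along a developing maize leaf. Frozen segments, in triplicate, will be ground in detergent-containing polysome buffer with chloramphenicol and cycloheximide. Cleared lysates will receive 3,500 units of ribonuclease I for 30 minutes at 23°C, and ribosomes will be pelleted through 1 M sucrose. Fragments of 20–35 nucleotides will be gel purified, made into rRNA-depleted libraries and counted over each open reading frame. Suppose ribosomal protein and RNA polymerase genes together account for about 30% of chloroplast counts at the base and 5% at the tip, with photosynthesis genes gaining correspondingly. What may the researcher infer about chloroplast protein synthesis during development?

Each footprint marks a ribosome on an mRNA, so a gene's share of the counts approximates its share of translation. Freezing and the two inhibitors preserve ribosome positions, and all segments undergo the same digestion and size selection.

Could ribosome pausing distort the comparison? Paused ribosomes yield footprints while producing little protein, but local pauses tend to average out across many whole reading frames. Explaining a sixfold change would require a large developmental shift in elongation speed affecting one functional class selectively, which is unlikely.

The counts are proportions, so a sixfold fall in share need not mean a sixfold fall in absolute output. They also combine mRNA abundance with ribosome loading, and separating those would require matched RNA sequencing.

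The researcher may infer that chloroplasts redirect their protein synthesis as the leaf matures. Young plastids at the base invest heavily in their own transcription and translation machinery, while mature chloroplasts at the tip devote nearly all their translation to photosynthetic proteins.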